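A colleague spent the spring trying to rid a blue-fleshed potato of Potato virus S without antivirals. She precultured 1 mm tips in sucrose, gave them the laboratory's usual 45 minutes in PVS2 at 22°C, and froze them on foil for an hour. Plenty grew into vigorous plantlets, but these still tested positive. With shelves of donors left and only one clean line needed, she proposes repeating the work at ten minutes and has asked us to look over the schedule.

The exposure should move in the opposite direction, and a long way. Less protection sounds like a way to let ice destroy infected cells, but with this virus, underexposure tends to lose shoots without cleaning the remainder. Doubling her usual time will probably fail too, since infected cells seem to persist while regrowth remains good.

She should compare 120, 135 and 150 minutes and adopt whichever leaves only about 3–5% of frozen tips regrowing. The drop can come within a single 15-minute interval. She must score organized shoots, which may be ten times rarer than surviving tips. Her preculture and freezing should stay, as prolonged PVS2 by itself is not enough.

The batch must grow accordingly. If y is the regrowth fraction times the clean fraction, ln(0.05)/ln(1−y) tips give a 95% chance of a clean line. A working guess of one in 60 makes 180 the minimum.

Both the timing and the target rest on little evidence. She should accept a line only after negative RT-qPCR results at three months and after three further greenhouse months.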